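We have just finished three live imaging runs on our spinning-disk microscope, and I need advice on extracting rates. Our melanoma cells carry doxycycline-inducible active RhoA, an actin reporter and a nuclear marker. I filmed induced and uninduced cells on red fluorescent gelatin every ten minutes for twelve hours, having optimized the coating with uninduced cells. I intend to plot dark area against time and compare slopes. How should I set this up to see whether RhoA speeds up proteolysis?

Your slope would include any gelatin that the cells physically drag away. Active RhoA raises contractility, so induced cells may tear a layer that was sturdy enough during optimization. Even slower proteolysis could then look faster. Separate the two kinds of loss before you segment anything.

First, play the uncorrected gelatin movies alongside actin for both groups in all three runs.

Second, fix your criteria and classify gaps without knowing the group. Proteolysis typically produces unrimmed dark spots near actin puncta. Mechanical damage is likely when a clean-edged opening appears next to a bright ridge or wrinkle, often by a cell with prominent stress fibers. Step backward through the frames to see whether the gelatin moved. Neither a gap's size nor its position behind a migrating cell proves its origin.

Third, trace each tear and fold at its greatest extent. Exclude that region from the background calculation and degradation mask in every frame, so the measured area stays constant.

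Fourth, select a common threshold using intact gelatin and clear digestion. At each time point, divide digested area by the nuclei within the same usable regions, then fit your slope for each dish. Also give the percentage of cells with actin puncta over dark spots, which need not follow the area.

Fifth, present torn area and the share of cells removed for each group. Show slopes with and without exclusion across the runs, because the cells you remove may have the most RhoA activity. If you cannot disentangle the gaps in a group, report that no rate can be measured.

Finally, test the classification, which is reasoned but unvalidated. Film both groups with GM6001 to block metalloproteases. Openings made by force should still appear, while digestion should largely stop. Endpoint Tks5 or cortactin staining helps confirm invadopodia. Should damage be widespread, pilot shorter recordings or a more heavily crosslinked coating for all dishes.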